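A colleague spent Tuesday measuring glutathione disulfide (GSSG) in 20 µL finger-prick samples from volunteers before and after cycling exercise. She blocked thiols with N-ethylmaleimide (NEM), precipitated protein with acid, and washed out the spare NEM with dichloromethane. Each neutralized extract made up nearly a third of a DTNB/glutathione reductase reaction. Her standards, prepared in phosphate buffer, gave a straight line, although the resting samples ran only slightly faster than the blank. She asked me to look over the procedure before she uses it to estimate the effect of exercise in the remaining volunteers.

The change that matters most is to replace dichloromethane with 1-octanol. Dichloromethane extraction costs about half the cycling rate, probably because dissolved solvent reaches the reductase. Her buffer standards escaped this loss, so her samples probably read about twofold low. Extracting the standards too would correct the bias but leave the signal weak. Chloroform and ethyl acetate are worse, whereas octanol barely dissolves in water and preserves about 95% of the rate.

I recommend this procedure:

1. Immediately dilute 15–20 µL of blood tenfold in hypotonic buffer with 2–2.5 mM NEM. Smaller samples lose precision.
2. After two minutes, add trichloroacetic acid to 1.5–2% and centrifuge. Prolonged NEM exposure slowly modifies GSSG.
3. Shake 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the upper, octanol layer.
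4. Extract three times in all. The NEM fraction remaining after n rounds is 0.2ⁿ, so 2 mM falls to about 16 µM. No evaporation is needed.
5. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Confirm the pH on a mock extract.
6. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final, and record A412 for two minutes. Keep everything at one temperature.
7. Subtract the blank slope and divide by the calibration slope from identically processed standards. Correct for dilution or normalize to hemoglobin.

The solvent evidence is limited and comes from yeast reductase, so she should compare a processed standard with GSSG in plain buffer. If it is much slower, she should test acid alone, then acid plus solvent, then both with NEM. She should also check linearity with each enzyme lot and aim for a lowest standard at least three times as fast as the blank.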